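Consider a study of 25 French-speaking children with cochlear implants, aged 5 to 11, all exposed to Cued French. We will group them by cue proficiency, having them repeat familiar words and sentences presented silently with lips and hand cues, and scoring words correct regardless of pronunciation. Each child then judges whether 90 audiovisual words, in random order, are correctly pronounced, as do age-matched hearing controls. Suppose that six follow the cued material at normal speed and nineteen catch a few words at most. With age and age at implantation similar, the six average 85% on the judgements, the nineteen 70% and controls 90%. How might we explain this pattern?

The most likely explanation is that children who have mastered Cued French hold more precise phonological representations of words, and so are better at noticing when a word is mispronounced. The six proficient children score 15 points above the other nineteen and only five below hearing controls, which suggests that the benefit comes with learning to read the cues, and that exposure alone is not enough.

We can see why from what each source of information supplies. An implant conveys speech with limited spectral detail, so some contrasts, such as place of articulation and nasality, remain hard to hear. Lipreading helps, but many sounds look alike, including /p/, /b/ and /m/. Hand cues resolve these ambiguities. A child who decodes them fluently has repeatedly received the complete form of each word, and has a sharper stored version against which to check what is said.

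We might wonder whether our proficiency test really sorted the children by memory and grammar, since repeating sentences draws on both. For that to be so, the weaker group would have to be decoding the cues but failing to retain or assemble the sentences. We would then expect them to manage single familiar words and falter as the material lengthened. Instead, they catch a few words at most, although repeating one familiar word asks little of memory or grammar at these ages, and pronunciation is not penalised. The gap is between children who can read cues and children who barely can, so the grouping measures what we intended.

Similar age and age at implantation also make maturity and length of implant use unlikely explanations. With six children in an observational comparison, the size of the advantage is approximate and causation is not proved, but we would interpret the pattern as cue proficiency supporting phonological knowledge that approaches that of hearing peers.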